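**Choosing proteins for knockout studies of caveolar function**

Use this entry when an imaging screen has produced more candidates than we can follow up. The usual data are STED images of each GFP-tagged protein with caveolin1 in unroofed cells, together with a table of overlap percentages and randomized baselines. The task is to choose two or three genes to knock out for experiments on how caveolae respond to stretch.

Verify location before ranking, especially for weak hits. True subset partners and clathrin-associated proteins can both overlap around 20% of caveolae.

1. Reimage each candidate with caveolin1 and clathrin labeled together. Caveolae often border clathrin coats, creating overlap that passes randomization and uniform membrane controls.
2. Include parallel cavin1 and dynamin2 samples, because they show how caveolar and clathrin-associated proteins score here.
3. Score caveolae singly for above-background signal within about 75 nm of the center, because averages obscure subsets. Check coats and rims to reveal neighboring sources.
4. Compare caveolae nearer and farther than 100–150 nm from a clathrin edge. This matters most, since borrowed signal should fade with distance. Vary the cutoff, which is unvalidated.
5. Shortlist proteins that stay with distant caveolae and exceed chance and dynamin2. Confirm by endogenous staining, since tagged proteins can mislocalize.
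6. Hold candidates seen only beside clathrin for correlative platinum replica electron microscopy, because their caveolar location is unproven. Keep negatives on file, as this assay can miss transient, sparse or easily removed proteins.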